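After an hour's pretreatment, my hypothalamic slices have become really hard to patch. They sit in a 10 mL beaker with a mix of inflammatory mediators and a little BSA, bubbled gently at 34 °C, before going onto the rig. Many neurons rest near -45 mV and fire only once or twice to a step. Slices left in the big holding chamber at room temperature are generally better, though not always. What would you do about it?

I'd suspect the beaker before the mediators. An hour at 34 °C in a small, gently bubbled volume invites poor oxygenation, pH drift and evaporation, and warm slices deteriorate faster anyway. Your room temperature slices don't control for any of that.

Move the treatment to a covered chamber with slices on mesh, ideally holding 50 mL or more, with good circulation of humidified carbogen. BSA foams, so gas the ACSF thoroughly before adding it, keep it at 0.1% or less, and keep bubbles away from the tissue. If the mediators are too expensive for that volume, keep 10 mL but add the mesh and lid, with only one or two slices.

First, run the old beaker for an hour and measure pH and osmolality before and after. A rise above about 10 mOsm suggests evaporation, and pH above 7.5 suggests inadequate gassing. Then compare slices from one animal in the holding chamber, warm BSA vehicle and warm mediators.

If both warm groups are poor, try 30 to 32 °C and a fresh, low-endotoxin BSA. If only the mediator group suffers, the effect may be real, so try a lower dose or 20 to 30 minutes. If all three are poor, look at slicing, as your occasional bad controls hint.

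Also retest firing with cells held near -65 mV, since sodium channel inactivation at -45 mV could alone explain the single spikes.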